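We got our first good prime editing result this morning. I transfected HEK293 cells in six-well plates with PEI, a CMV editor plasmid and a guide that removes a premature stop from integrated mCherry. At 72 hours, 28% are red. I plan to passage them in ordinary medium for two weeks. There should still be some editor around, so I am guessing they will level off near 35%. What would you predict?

Plan for less than 28%. Your red cells probably took the heaviest PEI and DNA dose, so they may die or pause while the rest multiply. Falling d doublings behind turns a fraction p into p/[p + (1 − p)2^d], which is about 16% for one doubling. Evidence is slim and toxicity unproven, so measure your own loss.

1. Count red cells every three days until the percentage steadies. Divide by today's value to get retention.
2. Sort red and nonred cells and let them recover. Mix reds 1:1 with nonreds and separately with parentals, checking every three days for twelve days. Constant ratios beside a falling pool implicate delivery.
3. Look for silencing by growing cells with and without selection for the reporter's marker.
4. Try gentler reagents, choosing by late yield.
5. If that is insufficient, test a piggyBac guide and editor-P2A-puromycin construct under continuous selection. Swap CMV for CAG, since integrated CMV can underperform. If editing is low after a week, check editor expression before blaming the guide. Excise in bulk and confirm by qPCR before cloning.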